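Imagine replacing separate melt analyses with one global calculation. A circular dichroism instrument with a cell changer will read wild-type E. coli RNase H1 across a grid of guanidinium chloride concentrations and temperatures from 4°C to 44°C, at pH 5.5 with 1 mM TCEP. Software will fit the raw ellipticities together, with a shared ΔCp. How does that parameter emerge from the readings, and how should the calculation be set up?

Each ellipticity is modeled as θ = (θN + KθU)/(1 + K), where θN and θU are the baselines and K = exp[−(ΔG(T) − m[D])/RT] at denaturant concentration [D]. Every temperature row therefore encodes an apparent ΔG, even if the software never prints it.

The rows are linked, in kelvin, by

ΔG(T) = ΔH₀ − TΔS₀ + ΔCp[T − T₀ − T ln(T/T₀)],

where T₀ is a reference temperature. Only the ΔCp term bends this function.

For this protein, rows below 15°C encode apparent stabilities that stay level when the model requires a decline. The optimizer accommodates them by reducing the bend, which shrinks ΔCp. Global fitting thus inherits the same problem as separate fitting. The leveling depends on C63 despite the TCEP, so a cysteine-free trial run would miss it.

First fit the wild-type rows individually to display the plateau. Then fit globally from 15°C upward, a boundary with precedent but no demonstrated advantage in accuracy. Present that ΔCp, the cold rows' separate free energies, and the shift produced by restoring those rows.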